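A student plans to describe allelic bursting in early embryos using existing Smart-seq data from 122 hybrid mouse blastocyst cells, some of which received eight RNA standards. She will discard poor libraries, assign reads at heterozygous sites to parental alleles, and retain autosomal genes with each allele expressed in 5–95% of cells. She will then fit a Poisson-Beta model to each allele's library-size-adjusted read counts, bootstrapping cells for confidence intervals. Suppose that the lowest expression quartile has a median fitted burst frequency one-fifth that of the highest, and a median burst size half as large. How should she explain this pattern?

Smart-seq read counts reflect how many transcripts were present, what fraction became cDNA, and how strongly each captured molecule was amplified. The Poisson-Beta model allows only Poisson sampling noise and attributes all remaining variation to promoter switching. Many zeros interspersed with large counts are therefore read as infrequent bursts.

The main risk is that library preparation creates this shape by itself. Uniform random loss of molecules would mostly reduce fitted burst size, but here loss is followed by amplification, without molecular identifiers. Consider an allele that never bursts and yields an average of 0.3 captured, assignable molecules per cell. About 74% of cells will show nothing, while the rest may show tens of reads. An equally steady allele yielding 1.5 molecules will be absent from only 22%. The fit will assign the second a severalfold higher burst frequency, and both burst sizes will largely reflect reads per captured molecule. The artefact can thus be as large as the fivefold difference in question. Library-size adjustment does not remove it, and bootstrapping only puts intervals around the biased values.

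The quartiles are also not independent of the fitted parameters. Mean expression is approximately frequency times size, so at least one must fall in weakly expressed genes. The twofold size difference could partly reflect amplification efficiency or the number of informative heterozygous sites.

She should describe the pattern as a trend in fitted parameters that capture and amplification noise could produce, and should not conclude that expression is controlled mainly through burst frequency. A real contribution is plausible, but these fits cannot size it. She should estimate capture and amplification from the cells with standards, simulate both non-bursting and constant-frequency genes, and apply the same filtering and fitting. Since eight standards constrain the noise only loosely, only a trend exceeding those simulations across plausible settings warrants a biological explanation.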